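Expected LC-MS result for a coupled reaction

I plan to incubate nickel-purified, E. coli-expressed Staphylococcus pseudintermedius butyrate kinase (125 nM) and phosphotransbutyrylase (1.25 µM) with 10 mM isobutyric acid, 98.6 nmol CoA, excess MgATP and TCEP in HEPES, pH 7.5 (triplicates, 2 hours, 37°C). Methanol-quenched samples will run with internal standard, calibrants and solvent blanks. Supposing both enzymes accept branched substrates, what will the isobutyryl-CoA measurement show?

I picture an isobutyrate molecule entering the warm mixture. The kinase phosphorylates it, an uphill step that leaves only a little isobutyryl phosphate. That intermediate can hydrolyse, but with a tenfold excess of phosphotransbutyrylase over kinase, it should be passed to CoA within seconds, well before water destroys it.

Could the sequence stall before much product forms? The favourable transfer to CoA roughly offsets the unfavourable phosphorylation, and excess acid and ATP push the pair forward. The volume isn't stated, but if I assume 200 µL, CoA starts near 0.5 mM, twentyfold below the acid. Each kinase molecule would need about 4,000 turnovers in two hours, or roughly one every two seconds. That is modest for an accepted substrate, even with some loss of activity at 37°C. Meanwhile, TCEP keeps the waiting CoA reduced and available.

Now I follow the newly made isobutyryl-CoA, which may sit for most of the incubation. Will it still be a thioester when measured? To disappear, it would need a half-life well below two hours, whereas simple acyl-CoAs at pH 7.5 last many hours or longer, and the branch beside the carbonyl slows attack. HEPES and TCEP offer no competing thiol. A trace of E. coli thioesterase might survive nickel purification, but any CoA it released would be reacylated while ATP remained. Methanol then stops the enzymes, and the product should survive an ordinary wait in a chilled autosampler.

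I expect a clear isobutyryl-CoA peak in all three reactions, matching the calibrant's retention time, at about m/z 838.2 for the singly protonated ion, and essentially absent from solvent blanks. A substantial fraction of the CoA, probably most, should be converted, giving tens of nanomoles per reaction with a ceiling of 98.6 nmol. That amount will be an endpoint yield for the coupled pair, so it will not give either enzyme's rate.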